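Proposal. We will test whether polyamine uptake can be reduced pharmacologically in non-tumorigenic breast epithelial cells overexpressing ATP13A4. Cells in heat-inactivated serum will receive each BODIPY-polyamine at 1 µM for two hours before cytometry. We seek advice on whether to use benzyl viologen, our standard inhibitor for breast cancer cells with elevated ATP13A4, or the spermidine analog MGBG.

Review. Many readers would query probe oxidation by serum, but heat inactivation already limits that. I am more concerned by the assumption that two lines sharing a protein will share a drug response. An inhibitor can act at another point along the route, and the cells may differ at just that point. Benzyl viologen may act before the polyamine reaches ATP13A4, although this is not established. A null result with it could lead the authors to call the uptake uninhibitable, or unrelated to their transporter.

They should choose MGBG. Despite its effect on native uptake in the cancer line, benzyl viologen gives no detectable reduction in these overexpressers, whereas MGBG competes for uptake and lowers it for all three labeled polyamines. Specify 10 µM for 30 minutes before probe. Because MGBG is not specific to ATP13A4, include parental and catalytically dead D486N cells, and because overexpressers are sensitized to it, keep exposure short and measure viability.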